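A hasty observer of sex-reversing fetal mouse gonads would call every cell with Foxl2 but no Sox9 an ovarian granulosa cell. Yet another population, the supporting-like cells, expands there and meets the same rule, inflating the count. A familiar label can take in strangers when the setting changes.

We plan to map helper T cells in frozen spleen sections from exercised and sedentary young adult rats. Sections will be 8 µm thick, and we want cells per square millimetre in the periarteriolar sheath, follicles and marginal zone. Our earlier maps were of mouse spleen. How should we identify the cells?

Any definition inherited from the earlier maps is entering a new species, where other lineages may satisfy it. CD4 alone would be our Foxl2 rule, and B cells our supporting-like cells, so the marginal zone would seem crowded with helpers.

In rats, unlike mice, most marginal zone B cells carry surface CD4, nearly half at about T-cell levels. Counting only bright cells therefore won't help.

1. Stain CD4 together with CD3 or TCRαβ, and count only double-positive cells.
2. Co-stain with IgM or HIS57 to identify marginal zone B cells.
3. Score each compartment separately. Expect CD4 mainly on T cells in the sheath and on B cells in the marginal zone, with follicles largely negative.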